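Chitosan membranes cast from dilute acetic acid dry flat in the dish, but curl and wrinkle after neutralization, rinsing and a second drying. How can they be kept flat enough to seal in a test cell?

Dry them under restraint, or skip the second drying altogether. The dish holds the film flat the first time, but after neutralization it is swollen and free to shrink unevenly. If your test is aqueous, keep the membrane wet, equilibrate it in the test solution, then punch it to size and clamp it between soft silicone gaskets.

If you need it dry, smooth the wet membrane between two sheets of nonwoven polyester or fine PTFE mesh, with filter paper outside those. Press the stack under a glass plate and a few hundred grams at room temperature for one to two days, changing the paper when damp. Avoid the oven, since fast drying encourages curl. Clamping the edges in a ring is better if the surface must stay unmarked.

If wrinkles appear in the bath, the film is swelling before it is neutralized. Try about 0.5 M sodium hydroxide in 80% ethanol for 30 minutes, ideally while it is still in the dish, then rinse with water to neutral pH. Persistent buckling suggests uneven thickness, so level the dish, cast oversize and discard the rim.

As a fallback, soak in 5 to 10% glycerol for half an hour before pressing. This gives a pliable film that seals easily, but it changes permeability, so treat all samples alike.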